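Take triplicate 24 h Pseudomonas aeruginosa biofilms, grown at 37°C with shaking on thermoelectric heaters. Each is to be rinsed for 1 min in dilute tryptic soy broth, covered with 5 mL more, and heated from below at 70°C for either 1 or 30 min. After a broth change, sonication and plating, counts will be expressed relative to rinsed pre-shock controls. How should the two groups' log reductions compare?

Heat killing accumulates with time, and 70°C is far above anything P. aeruginosa can tolerate for long. It forms no spores, so even a brief exposure should kill most of the population. Cells in a biofilm vary in tolerance, however, so survival tends to fall steeply at first and then tail off. We should not expect thirty times the exposure to give thirty times the log reduction.

One might wonder whether a minute is long enough to heat the sample, given the 5 mL of cooler broth on top. But the biofilm grows directly on the heater, and heat crosses a watery layer roughly 100 µm thick in a fraction of a second. The cells therefore follow the surface temperature closely while the bulk broth lags behind. Any time the heater takes to reach 70°C costs the short treatment proportionally more, which would widen the expected gap and could not reverse it.

Both groups receive the same rinse, broth change and sonication, and the controls are rinsed too, so handling should not favour either. Any sample yielding no colonies is reported as a reduction of at least the measurable maximum, and two such results cannot be ranked.

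The 30 min group should show the larger log reduction, probably reaching or approaching the detection limit, while the 1 min group should show a substantial but smaller one, roughly several logs.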